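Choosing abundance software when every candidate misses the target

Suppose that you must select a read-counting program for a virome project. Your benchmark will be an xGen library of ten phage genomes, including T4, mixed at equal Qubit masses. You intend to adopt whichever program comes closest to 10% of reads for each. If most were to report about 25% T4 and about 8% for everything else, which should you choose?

Correct the benchmark before ranking the programs. T4 DNA is hydroxymethylated and glucosylated, and in single-stranded ligation libraries such as xGen it receives about two to three and a half times its Qubit-based share. Ordinary genomes fall together, keeping their mutual proportions. Scoring against the recipe would reward software that discards real T4 reads.

Go back to the stocks. After RNase treatment and cleanup, measure T4 and a lambda control on both instruments and calculate k = (T4 NanoDrop/Qubit) ÷ (lambda NanoDrop/Qubit). With nine ordinary genomes at equal mass, the predicted T4 share is k/(k + 9), which is 25% if k is 3. That estimate can be wrong by a factor of two, so use it to judge plausibility only.

Do not remake the library with multiple displacement amplification, which would leave hardly any T4 to count. Keep the ligation data, score the programs on proportions among the nine ordinary genomes, and test their T4 assignments with simulated reads of known origin.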